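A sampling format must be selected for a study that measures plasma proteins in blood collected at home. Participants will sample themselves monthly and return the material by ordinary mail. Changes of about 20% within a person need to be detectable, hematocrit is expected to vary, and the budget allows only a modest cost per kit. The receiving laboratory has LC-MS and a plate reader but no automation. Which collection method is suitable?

Volumetric dried whole blood, using a device such as Capitainer or Mitra, is the best starting choice, provided the targets are reasonably abundant and not present in blood cells. These devices collect a fixed 10 to 30 µL from a finger prick, travel by ordinary mail and are easy to process manually.

Fixed volume does not fix the plasma fraction, however. A hematocrit rise from 40% to 45% lowers it by about 8%, so measure hemoglobin in each extract on the plate reader and correct for estimated hematocrit. Collect two samples each time, dry them fully and mail them with desiccant. Use targeted LC-MS with heavy standards, and run each participant's series on one plate.

Detecting a 20% change between two samples requires a total CV of about 7% or less, including biological variation, so two or three baseline collections are worthwhile. First pilot about 20 self-sampling volunteers against venous plasma, including a week of warm storage.

A plasma separation card is better if red cell proteins interfere or mask the targets. Choose one with a fixed-volume collection disc if affordable. Cheaper glass-fiber lateral-flow strips can yield much more protein just beyond the red cells, so cut a consistent piece about 5 to 20 mm from the red edge, confirm that window in the pilot and normalize to total protein. Ordinary blood spot cards are the budget fallback, ideally with a measured volume and the whole spot extracted. Low-abundance targets may need an immunoassay whichever format is used.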